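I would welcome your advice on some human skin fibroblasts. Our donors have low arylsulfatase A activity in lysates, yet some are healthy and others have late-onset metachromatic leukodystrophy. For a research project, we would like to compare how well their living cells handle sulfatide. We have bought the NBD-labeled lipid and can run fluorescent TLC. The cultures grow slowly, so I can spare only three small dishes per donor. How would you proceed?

With scarce cells and little enzyme, you need high loading and good product recovery. The conventional approach of albumin delivery followed by cell extraction sacrifices both.

Begin with a pilot on a normal line. Prepare 5 nmol of NBD-sulfatide in 1.5 µL methanol plus 1.5 µL FuGENE HD for each subconfluent 35 mm dish. The anionic lipid is thought to form positively charged complexes that stick to cells, just as in DNA transfection. Fibroblasts do take it up, but their gain over albumin is unknown, so treat three- to fourfold as a hope. Compare the carriers for viability and uptake per milligram of protein, and look for perinuclear vesicles, since surface-bound lipid also appears in extracts.

Next, label all donors identically for 6 hours at 37 °C. Wash them and leave them in fresh, phenol red-free medium for 18 hours.

Above all, keep that medium, because it holds the bulk of the fluorescent products. Clean it up on C18 and run it with NBD-sulfatide, galactosylceramide and fatty acid markers. Look for galactosylceramide before attributing turnover to arylsulfatase A.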